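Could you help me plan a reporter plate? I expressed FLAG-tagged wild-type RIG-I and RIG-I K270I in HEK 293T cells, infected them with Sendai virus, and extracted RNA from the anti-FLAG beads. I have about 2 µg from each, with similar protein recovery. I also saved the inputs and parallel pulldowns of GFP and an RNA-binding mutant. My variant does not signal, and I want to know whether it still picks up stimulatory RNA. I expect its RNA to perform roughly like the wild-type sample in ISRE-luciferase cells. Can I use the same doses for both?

Yes, use the same doses. The variant that would call for a different plan is one that binds ATP but cannot hydrolyze it, such as E373Q. That protein apparently becomes stuck on abundant host RNA in place of viral RNA, so its pulldown is essentially non-stimulatory. Your variant, K270I, is defective in ATP binding. Although it cannot signal, it recovers RNA about as stimulatory as wild type does. The reporter cells use their own RIG-I to detect that RNA, so an ordinary comparison at equal mass will answer your question.

1. Check the integrity of both preparations, and record each RNA yield per amount of recovered protein.
2. Seed reporter cells in a 24-well plate and transfect 250 ng of each preparation per well, with replicates and equal amounts of reagent.
3. Include the GFP and RNA-binding mutant pulldowns from infected cells. They show how much activity comes down without specific RNA binding.
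4. Run a twofold dilution series of the wild-type RNA. This reveals saturation and lets you translate light output into an equivalent RNA mass.
5. Subtract background and read the K270I signal off that curve. Divide the equivalent wild-type mass by the mass you transfected to obtain relative activity, A. If 250 ng saturates the response, lower the dose for both samples.
6. Multiply A by Y, the K270I-to-wild-type ratio of RNA yield per recovered protein. The product compares the stimulatory RNA captured by equal amounts of protein.
7. Measure viral RNA in your saved inputs to confirm comparable infection, and repeat the comparison with independent pulldowns.

With your similar yields, expect both A and the product to be roughly one. If they are, you can conclude that K270I still captures stimulatory RNA and that its failure to signal lies at a later step.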